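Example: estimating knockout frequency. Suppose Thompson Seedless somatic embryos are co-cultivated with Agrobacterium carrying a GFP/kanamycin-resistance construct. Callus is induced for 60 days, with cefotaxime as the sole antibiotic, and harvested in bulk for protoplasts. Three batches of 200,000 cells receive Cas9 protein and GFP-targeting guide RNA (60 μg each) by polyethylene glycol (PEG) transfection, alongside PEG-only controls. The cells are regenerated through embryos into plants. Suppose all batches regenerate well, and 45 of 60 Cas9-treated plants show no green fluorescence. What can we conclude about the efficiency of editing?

Consider what a cell in one of your embryos goes through. During co-cultivation it may receive T-DNA, but only a minority of cells integrate it stably. It then spends 60 days on cefotaxime, which suppresses Agrobacterium and leaves plant cells growing. It never meets kanamycin, so carrying the construct gives it no advantage. Transient GFP expression fades, untransformed neighbours keep dividing, and the bulk harvest sends them all into the protoplast preparation.

A protoplast that never carried GFP can take up Cas9, find no target, and regenerate into a non-fluorescent plant that looks just like a knockout. To explain all 45 dark plants, three quarters of the regenerating cells would need to lack GFP. Without selection or picking of fluorescent sectors, that is entirely plausible, and untransformed cells are probably the majority. Transgene silencing could add some dark plants, but is likely to be a smaller contributor.

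Your PEG-only plants come from the same mixture, so I would expect many of them to be dark too. If about 75% are, there is no evidence of editing. A clearly lower proportion would suggest some knockout, although subtracting such a large background from 60 plants would give an imprecise estimate.

You therefore cannot read 45 of 60 as 75% editing. Most of those plants probably never carried GFP, and the true efficiency could even be zero. Score the controls, test the treated plants for GFP by PCR alongside an endogenous grape gene, and sequence the target site in those that carry it. Report efficiency as edited plants among GFP carriers. For a repeat, select on kanamycin and establish a uniformly fluorescent, preferably single-copy line before making protoplasts.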